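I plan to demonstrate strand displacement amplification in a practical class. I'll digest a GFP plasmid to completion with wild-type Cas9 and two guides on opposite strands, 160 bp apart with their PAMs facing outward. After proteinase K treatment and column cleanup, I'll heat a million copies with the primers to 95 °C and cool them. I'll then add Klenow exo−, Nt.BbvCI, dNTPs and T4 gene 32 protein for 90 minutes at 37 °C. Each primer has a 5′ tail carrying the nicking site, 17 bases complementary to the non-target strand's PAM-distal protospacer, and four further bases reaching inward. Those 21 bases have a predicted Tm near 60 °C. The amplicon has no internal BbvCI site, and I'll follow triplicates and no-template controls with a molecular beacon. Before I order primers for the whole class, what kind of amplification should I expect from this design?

With the PAMs facing outward, each cut falls three bases inside its PAM, so my central fragment keeps the 17 PAM-distal bases of each protospacer. The non-target strand runs 5′ to 3′ toward the PAM, which puts those bases at a free 3′ end. Each strand of the fragment therefore ends in a primer binding site.

That matters because a single-stranded tail cannot be nicked. Here the template's own 3′ end sits at the base of the primer tail, so Klenow can extend it across the tail and complete the BbvCI site while also extending the primer inward. I don't need bumper primers. Cas9 may trim a few bases from the non-target strand, but the remaining overlap should hold at 37 °C, and Klenow can fill in the loss.

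Could the primers fail to get in? Proteinase K and cleanup remove Cas9, so there is no R-loop to hold the DNA open, but heating does that job before any enzymes are added. A million copies is far too dilute for reannealing to compete with excess primer, and a Tm near 60 °C leaves ample margin.

Next is whether the products feed back. Nicking and extension release a strand whose 3′ end is complementary to the opposite primer. That primer binds, extension restores a complete nicking site, and the new duplex releases strands for the first primer. The loop closes, with no internal site to break it. Nt.BbvCI cuts only one strand, so ordinary dNTPs will do.

I have been treating a tail with the site as a tail that works, though. It must read CCTCAGC on the primer strand, with enough sequence upstream to stay paired after nicking, roughly fifteen bases. Primer artifacts could also compete at 37 °C, although a beacon against the interior should largely ignore them, and my no-template controls will reveal false signal.

I'm fairly confident of exponential amplification followed by a plateau, though less sure of the onset time. I'll confirm the tail sequence on the order form and go ahead with the design.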